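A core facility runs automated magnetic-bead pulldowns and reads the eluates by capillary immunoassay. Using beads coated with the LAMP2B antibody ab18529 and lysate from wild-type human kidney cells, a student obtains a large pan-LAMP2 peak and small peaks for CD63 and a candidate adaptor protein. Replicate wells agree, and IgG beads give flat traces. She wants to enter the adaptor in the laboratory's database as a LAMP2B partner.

**Question 1. Do these traces justify the entry?**

They do not. The isoforms have related tails, and ab18529 can capture substantial LAMP2A. Since LAMP2A associates with CD63 and Alix, small peaks may represent its partners. Automation reproduces that capture faithfully, IgG beads do not mimic it, and the pan-LAMP2 peak combines isoforms of nearly equal size. The cross-reaction is known only qualitatively, from one human line, so she must test her lot.

**Question 2. What belongs on the next plate?**

She should lyse in 0.5% NP-40, distribute equal portions to ab18529, anti-LAMP2A ab18528, pan-LAMP2 and matched IgG beads, and wash in 0.15% NP-40. Each eluate is then assayed for LAMP2A, LAMP2B, CD63, Alix and the adaptor. The crucial result is a LAMP2A peak from the ab18529 beads, which marks that sample as mixed.

Using unsaturated peaks from the same run, she calculates this for each isoform pulldown:

Ratio = adaptor peak area / LAMP2A peak area

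Similar ratios suggest that LAMP2A alone accounts for the adaptor. This is only a rough guide, since tail antibodies may displace partners.

**Question 3. If the sample is mixed, what settles the assignment?**

The most important step is to repeat the capture without LAMP2A. She should target exon 9A and verify that LAMP2B and the adaptor remain in the input. Alternatively, she can capture tagged LAMP2B expressed near endogenous levels with its tail free. The adaptor qualifies if it persists without LAMP2A and disappears without LAMP2B. Loss in the LAMP2A knockout indicates dependence on LAMP2A. Recovering LAMP2A from LAMP2B-null cells with ab18529 would also distinguish true cross-reaction from association between isoforms.

With only wild-type cells, she can send both isoform pulldowns for mass spectrometry, treating hits favoring anti-LAMP2B as candidates and leaving shared hits unassigned. Luminal peptides cannot identify the isoform. Her entry should then record co-precipitation with an anti-LAMP2B antibody that also recovers LAMP2A.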